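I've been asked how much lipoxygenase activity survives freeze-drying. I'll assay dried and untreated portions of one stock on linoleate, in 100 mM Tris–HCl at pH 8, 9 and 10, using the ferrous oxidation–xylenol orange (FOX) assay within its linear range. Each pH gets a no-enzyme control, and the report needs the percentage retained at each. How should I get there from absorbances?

Several different solutions will enter one colour reaction, and an assay's sensitivity can change with whatever accompanies the analyte. FOX does this despite its excess acid, for unknown reasons: the same hydroperoxide concentration can give twice the signal in Tris at pH 10 as at pH 8. Comparing rates between those buffers would require a curve for each.

But to mislead me, the sensitivity must differ between the things I compare. Each percentage divides one reading by another from the same buffer, at the same pH. If both are doubled, their ratio stays put.

So ordinary normalisation will do, without extra curves. At each pH I'll subtract the control from both readings, divide dried by untreated, and multiply by 100.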